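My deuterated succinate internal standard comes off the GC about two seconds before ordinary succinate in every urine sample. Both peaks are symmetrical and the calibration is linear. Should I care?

No, that is the normal deuterium isotope effect. Deuterated compounds interact slightly less strongly with most GC stationary phases, so they commonly elute a second or a few seconds early. A consistent shift, symmetrical peaks and a linear calibration all suggest the method is working properly.

Just give the internal standard its own expected retention time, and make sure the integration and any SIM windows cover both peaks completely, particularly after trimming the column. Then carry on quantifying by peak area ratio as usual.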